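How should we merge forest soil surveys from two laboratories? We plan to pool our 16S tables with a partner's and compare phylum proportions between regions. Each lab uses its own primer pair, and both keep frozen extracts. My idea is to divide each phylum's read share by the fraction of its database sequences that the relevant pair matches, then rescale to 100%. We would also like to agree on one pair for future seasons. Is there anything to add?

That adjustment could enlarge a group that is already overrepresented and hand you a false regional difference. In forest soil amplified at 53°C with 967f/1391r, Bacteroidetes have low predicted coverage but a higher share in reads than in qPCR. Dividing by coverage would push them higher still. The fraction of database entries passing a threshold does not measure how well a group competes in your PCR.

Use the frozen DNA for a crossover instead.

1. Take both labs' pairs, adding 341f/785r if neither uses it. Tally total mismatches for each, and also calculate the PrimerProspector score, where low is good. It charges 0.40 per mismatch outside the 3′ end, 1.00 per mismatch within it, 1.00 per gap outside it, 3.00 per gap within it, and an extra 3.00 for a wrong terminal base. Keep both lists of poorly matched groups, as the more forgiving tally sometimes fits real reads better.

2. Exchange replicated extracts from both regions and sequence each with every pair, under the PCR conditions you would really use.

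3. On those very extracts, quantify all bacteria, the abundant groups and the groups on either list by qPCR. Plasmid standards spanning 10³ to 10⁸ copies per μL will serve, with EUB338f/EUB518r and Bact1369f/Prok1492r for totals. Express each group as a fraction of total copies.

4. Subtract that fraction from the read fraction. This is the step that matters most, and a positive difference beyond replicate variation counts just as much as a negative one, even for a group you expected to lose.

5. Where a phylum you care about disagrees, sequence and qPCR a mock community. Either assay could be at fault, so replace the primers that fail to return the known mixture.

Drop the division by coverage. Adopt the pair with the best balance of qPCR agreement, richness at matched depth and low organelle content, and base the regional comparison on extracts sequenced with it.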